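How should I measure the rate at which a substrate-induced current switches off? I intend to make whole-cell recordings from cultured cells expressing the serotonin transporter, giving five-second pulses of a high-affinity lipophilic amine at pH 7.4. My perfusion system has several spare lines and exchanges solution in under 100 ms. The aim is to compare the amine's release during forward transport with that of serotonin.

End each pulse by switching directly into 100 µM cocaine, with no wash in between. In plain buffer, rebinding can pass for slow release. This is established for naphthylpropane-2-amines at the human transporter in HEK293 cells, but findings vary among laboratories, so test your own combination.

Use a high-potassium pipette solution at pH 7.2. Give the amine and serotonin at a nearly saturating concentration and at ten times that, finishing once in buffer and once in cocaine. Fit single exponentials to the cocaine decays.

Should more amine give less current, or washing cause a rebound, try a pH 5.5 bath with 10 mM MES in place of 10 mM HEPES. Retain it only if it helps and serotonin's response is preserved. You still need cocaine there: at the lower amine concentration it can close the entire gap from serotonin, although the higher one can stay somewhat slower.

Equal rates put only a lower bound on release from the inward-facing state. Whenever cocaine abolishes the tail, conclude that it was rebinding and report the cocaine rate with its ionic conditions.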